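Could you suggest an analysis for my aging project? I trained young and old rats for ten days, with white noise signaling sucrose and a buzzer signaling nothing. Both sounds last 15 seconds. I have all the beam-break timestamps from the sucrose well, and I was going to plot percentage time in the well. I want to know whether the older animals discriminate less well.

Extract entries and reversed latency (15 seconds minus first-entry latency) as well. Rats on the same schedule may linger, check repeatedly or just arrive earlier, and can switch as training proceeds, so time alone could make a good learner look poor.

For each rat separately, pool all trials, z-score the three measures and run principal component analysis without cue labels. Point the first component toward approach, then test age × cue on its mean scores. Report all three raw measures beside it. Validation is limited, so confirm that it tracks each rat's clearest measure.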